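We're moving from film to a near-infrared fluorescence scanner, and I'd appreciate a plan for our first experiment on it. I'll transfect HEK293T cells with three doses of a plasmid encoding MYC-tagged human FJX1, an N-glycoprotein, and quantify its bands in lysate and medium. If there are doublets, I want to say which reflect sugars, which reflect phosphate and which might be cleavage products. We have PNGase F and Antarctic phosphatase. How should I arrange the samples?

Give every sample four lanes, including one treated with both enzymes. In your system, one FJX1 doublet survives either enzyme alone and collapses with the two together, in both lysate and medium. Single digests would send you looking for cleavage. The scanner doesn't change this, because the bands separate in the gel before you image them.

1. At each plasmid dose, collect medium at about 48 hours, clear it by centrifugation, and lyse the cells.
2. Divide each sample into four equal aliquots: no enzyme, Antarctic phosphatase, PNGase F, and both.
3. Add protease inhibitors and give all four the same denaturation, buffers and incubations, so that only the enzymes differ.
4. Following the supplier's protocols, digest the third and fourth aliquots with PNGase F first. Then add phosphatase to the second and fourth.
5. Load each set in adjacent lanes, on a gel that resolves the smaller, deglycosylated forms. Transfer, probe for MYC and scan below saturation.
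6. Follow each pair across its four lanes, paying most attention to the intensity profiles for PNGase F alone and for both enzymes.

Score the pairs individually, because another FJX1 doublet merges with PNGase F alone and can be assigned to N-glycans. Merging that requires both enzymes suggests phosphorylation, although mobility is indirect evidence.

Don't give up the fourth lane to make room for a control phosphoprotein. That control shows that the enzyme is active without showing that it acts on FJX1. Whether glycans mask the phosphatase's effect or the PNGase F reaction conditions let it work is unsettled, but the combined digest serves in either case.

Set up 24 reactions, covering three doses, two fractions and four treatments. Expect one pair to remain as two peaks after PNGase F and become a single peak with both enzymes, and report that pair as probably differing in phosphorylation.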